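Purification should deliver an enzyme free of anything that regulates it. Human UDP-glucose dehydrogenase made in E. coli, however, holds on to a bacterial mimic of its natural inhibitor through salt washes and dialysis. Assays with no inhibitor added are therefore already inhibited, however often they are repeated. In general, a reference that contains the agent under study leaves only part of its effect to be seen.

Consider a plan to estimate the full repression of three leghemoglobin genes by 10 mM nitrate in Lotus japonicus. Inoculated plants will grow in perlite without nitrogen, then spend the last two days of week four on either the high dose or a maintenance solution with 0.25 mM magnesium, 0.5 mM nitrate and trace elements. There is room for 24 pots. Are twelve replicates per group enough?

The maintenance plants correspond to the purified enzyme, and their nitrate to its unnoticed passenger. More replicates would only narrow the interval around an underestimate. If the background removes a fraction f of a transcript, apparent fold repression equals true fold repression multiplied by (1 − f).

The size of f has to be measured. Although 0.5 mM nitrate does not inhibit nodulation, over two days it gives values near 0.6 for Lb1, a half for Lb2 and a third for Lb3. A true tenfold repression of Lb1 would read as about fourfold.

The enzyme must be stripped of its inhibitor, but these controls need never receive theirs. Divide the pots into four groups of six, all nitrogen-free until the last two days. Leave one group so, and give the others 0.5 mM KNO₃, 10 mM KNO₃ or 10 mM KCl. Harvest together, and calculate each gene's repression and its uncertainty against the untreated, nitrate-free group.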